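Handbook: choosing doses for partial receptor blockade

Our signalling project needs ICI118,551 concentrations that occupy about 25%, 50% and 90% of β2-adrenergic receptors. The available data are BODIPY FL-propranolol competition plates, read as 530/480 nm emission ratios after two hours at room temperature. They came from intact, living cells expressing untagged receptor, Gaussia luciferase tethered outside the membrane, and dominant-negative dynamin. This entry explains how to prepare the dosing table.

Every dose is a multiple of Ki, and these plates cannot supply a dependable one. Their signal follows surface receptor density as well as occupancy. Even with endocytosis blocked, dilute ICI118,551 raises it at room temperature, perhaps by drawing receptors to the surface, although this mechanism has not been tested. A sigmoid forced through that hump passes its error to the whole table.

1. Replot the existing data with all points shown and no fixed top. A repeatable excess over tracer alone is the warning sign, and trimming it does not repair the curve.
2. Prepare fresh cells with receptor, luciferase and dynamin plasmids at about 20:1:5. Ample receptor is needed because the tracer contributes only about 0.01–0.03 BRET units.
3. Add 300 nM tracer and the competitor series in HEPES-buffered saline. Set the scale with tracer-free, tracer-only and saturating-competitor wells.
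4. **Incubate for two hours on ice.** This is the change that restores a normal competition curve.
5. Add 5 µM native coelenterazine and measure the 530/480 ratio without washing. A 27 °C reader is acceptable if you work quickly to limit warming.
6. Subtract the tracer-free value, normalize to tracer alone, and fit one site only if the curve falls monotonically. Expect an IC50 around 10 nM. If a rise survives chilling, use cells without transfected receptor to look for optical interference.
7. Check that extending the incubation does not move the IC50, because equilibrium comes more slowly in the cold.
8. Calculate Ki = IC50/(1 + [tracer]/Kd). Measure the tracer Kd on ice too, so that both values describe the same conditions.
9. For fractional occupancy f, use free concentration = Ki × f/(1 − f). The three doses are Ki/3, Ki and 9 × Ki, assuming no competing ligand.
10. Label the table with the binding temperature. Affinity can change on warming, and added agonist will compete, so verify these starting doses under the signalling conditions.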